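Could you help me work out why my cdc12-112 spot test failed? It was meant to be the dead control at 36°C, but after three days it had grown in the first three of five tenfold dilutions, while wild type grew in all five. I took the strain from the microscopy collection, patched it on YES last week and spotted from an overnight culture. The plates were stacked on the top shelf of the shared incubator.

Most likely the plates weren't really at 36°C. A stack warms slowly, and a shared incubator can run below its display, especially with frequent opening. A degree or two can let a temperature-sensitive mutant grow weakly, which fits your roughly hundredfold difference from wild type.

Look at the existing spots under a microscope first, as that helps separate the causes:

1. If growth is thin and even, with many elongated, swollen or lysed cells, the temperature was probably borderline. Put a trusted thermometer in water where the plates sat, and repeat with prewarmed plates in a single layer, away from the door. The densest spot can show a haze even at full restriction, because the cells keep growing for a while without dividing.
2. If there are distinct, healthy colonies against a dead background, the culture contains revertants, suppressors or contaminating cells. A patch carries these forward, particularly if grown above 25°C. Streak from the freezer at 25°C, replica plate to 36°C and keep a colony that dies.
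3. If growth is even and the cells look fairly normal, check the strain's identity. Microscopy collections often hold several tagged derivatives, so read the full genotype and get the original untagged mutant if yours differs. GFP-Bgs1 can partly rescue some ring mutants, though that may not apply to cdc12-112, so if yours carries it, spot the two side by side.

For the repeat, grow three single colonies to mid-log phase at 25°C, adjust to an OD600 of about 0.5 and spot 3 to 5 µl of each dilution. Include wild type and another trusted temperature-sensitive strain, on plates at 25, 36 and 37°C. If both mutants grow at 36°C, blame the incubator. Phloxine B at 5 mg/l helps by turning dead growth dark pink.

For a same-day check, shift a liquid culture to a 36°C water bath for four hours and stain with DAPI and Calcofluor. You should see elongated, multinucleate cells without normal septa. If you don't, get a fresh isolate. Either way, repeat the other strains from those plates too, since their temperature is also in doubt.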